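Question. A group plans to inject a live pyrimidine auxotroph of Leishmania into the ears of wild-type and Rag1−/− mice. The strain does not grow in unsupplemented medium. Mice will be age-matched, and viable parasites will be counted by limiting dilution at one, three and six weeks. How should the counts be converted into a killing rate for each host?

Model answer. Fitting simple decay sets the division rate to zero on the strength of a label. Nominally inactive things often retain activity, which then contaminates every estimate based on them. In magnetic resonance imaging, a dark room can be a false noise baseline, probably because the lighting electronics remain powered.

Here the counts reflect division minus death. If host pyrimidines support some division, killing will be underestimated, and a steady count could be misread as no killing. This is only a suspicion for this strain, although Toxoplasma ΔompdcΔup, rescued by about 1 µM uracil, does expand in Rag1−/− mice.

Auxotrophs can multiply in animals without reverting, so the group should first measure the rescue threshold. They should infect macrophages with washed parasites and compare zero supplement with a twofold series, alongside an auxotroph the mice tolerate. Rescue at low micromolar levels, or well below the reference, means assuming replication. They should pilot with humane endpoints, confirm that recovered parasites remain auxotrophic, and report net doublings, log2(recovered/inoculated), instead of a killing rate.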